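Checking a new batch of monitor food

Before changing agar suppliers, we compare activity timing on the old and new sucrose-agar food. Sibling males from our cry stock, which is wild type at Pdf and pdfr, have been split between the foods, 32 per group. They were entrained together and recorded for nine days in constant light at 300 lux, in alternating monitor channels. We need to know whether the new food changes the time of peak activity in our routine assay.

Brightness can decide the direction of a phase difference when flies lack both CRY and PDF signaling, and such comparisons need several light levels. Both groups here have PDF and its receptor. The phase of cry single mutants barely moves with intensity, so analyze the existing run as usual.

1. Exclude dead flies and score the rest for rhythmicity, because a peak fitted to an arrhythmic record means little.
2. Fit a cosine to each fly's activity on the same day in both groups, so that elapsed time is equal.
3. Compare periods, since a change in cycle length accumulates into an apparent phase shift.
4. Calculate each food's circular mean and take new minus old, wrapped to within twelve hours of zero. Ordinary averages mishandle peaks on either side of hour 24.
5. Bootstrap individual flies for a confidence interval, which shows how large a food effect remains plausible.
6. Log the result with the light level and temperature for future reference. Accept the batch if the interval excludes shifts large enough to matter in our work.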